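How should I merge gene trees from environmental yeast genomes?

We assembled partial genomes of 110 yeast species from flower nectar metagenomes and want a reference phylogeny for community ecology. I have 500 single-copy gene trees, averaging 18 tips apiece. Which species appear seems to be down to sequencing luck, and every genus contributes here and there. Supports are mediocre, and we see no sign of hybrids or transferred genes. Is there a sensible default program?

Run Asteroid, unweighted ASTER and ASTRAL-III together. The deciding figure is 1 − 18/110, which means about 84% of your species are absent from an average gene.

Mediocre supports would normally send you to hybrid weighted ASTRAL. It does improve on ASTRAL-III when random gaps account for 20–60% of species, but at around 80% it can give the worse tree. Noise alone is therefore no reason to weight. Nobody knows whether the weights or the search algorithm are to blame.

Start by plotting gene presence with species grouped by genus, to confirm that the gaps really are scattered. If each gene instead occupies one clade, support-weighted ASTRID is preferable, though its record there extends only to a little under half missing.

Next, feed all three programs the trees exactly as first estimated. Leave weak branches in, and skip any extra pass to add supports, which can split identical sequences into arbitrary groups. ASTRAL-III would not use those values anyway.

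Then list the clades on which the outputs differ and label them uncertain in your reference. Asteroid tends to be the best of these three. ASTRAL-III should keep pace with ASTER at your coverage, but it can slip badly if cleaning the assemblies pushes you beyond 90% missing. Passing Asteroid's splits into its search repairs most of that loss.

You can add ASTRID as a quick second opinion. Make sure imputation of unobserved pairs is on, and read its tree cautiously against the others.

The reversal has only narrow simulation support, and Asteroid and unweighted ASTER have no established ranking against weighted methods. If an important clade hangs on the choice, simulate alignments through gene trees from a plausible yeast phylogeny, delete the sequences you lack, and estimate trees and supports afresh. Run every candidate on each replicate and favor the one with consistently lower Robinson–Foulds error.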